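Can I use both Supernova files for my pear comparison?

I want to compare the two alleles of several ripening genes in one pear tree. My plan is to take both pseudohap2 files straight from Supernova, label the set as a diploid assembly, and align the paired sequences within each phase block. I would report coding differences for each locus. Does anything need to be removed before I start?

Best answer: No, keep both files, because the differences between them are what you want to measure.

Redundancy causes trouble when an assembly is presented as haploid and extra copies get counted as separate genes. A severe form is known from one weevil species, where SSPACE-LongRead scaffolding against a pooled megabubbles export makes most BUSCO genes appear duplicated despite clean starting contigs. Someone who needs a haploid reference should take a single pseudo-haplotype from one individual and check it for retained alleles.

Your set is labelled as diploid, comes straight from the assembler, and is analysed as pairs belonging to one locus each. Nothing in that plan turns an allele into an additional gene. If you run BUSCO on the two files together, expect most genes to appear twice, as they should when both haplotypes are present. Purging would throw away sequence that your comparison needs.

Pair the alleles within each phase block, align them, and report the coding differences per locus as you intended.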